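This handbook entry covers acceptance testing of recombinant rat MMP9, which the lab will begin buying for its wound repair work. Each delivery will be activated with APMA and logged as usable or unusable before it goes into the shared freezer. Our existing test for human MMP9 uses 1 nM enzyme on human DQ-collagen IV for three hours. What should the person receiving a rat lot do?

1. Test DQ-gelatin alongside collagen IV. Mouse MMP9 can look dead on human DQ-collagen IV while cleaving gelatin, which is reason to check rat enzyme too.
2. Run activated rat and human enzymes at 1 nM on 25 µg/ml of each substrate, with no-enzyme blanks. The human wells verify the substrates and reader.
3. Read gelatin at 30 minutes and collagen at three hours, since collagen needs longer.
4. If the controls work and rat enzyme cleaves neither, reactivate or replace it.
5. If it cleaves only gelatin, log it as active and assay it on gelatin, since that cleavage demonstrates activity.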